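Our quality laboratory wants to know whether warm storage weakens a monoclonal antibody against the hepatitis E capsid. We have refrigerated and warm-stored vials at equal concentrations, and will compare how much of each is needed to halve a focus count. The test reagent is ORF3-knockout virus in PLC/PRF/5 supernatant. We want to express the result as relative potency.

Relative potency is the refrigerated antibody's 50% concentration divided by that of the stored antibody. Each endpoint arises from this relationship:

Observed inhibition = accessible fraction of virus × inhibition of accessible virus.

When the accessible fraction approaches zero, intact and damaged antibody both give flat curves, and no ratio exists. Expect that here. Despite the knockout, PLC/PRF/5 cells shed abundant particles whose capsids remain enclosed in lipid.

The accessible fraction must therefore be raised first. Incubate clarified stock in 1% sodium deoxycholate for 2 hours at 37°C, then retain the virus on a 50 kDa polyethersulfone ultrafilter (about 3,300 × g, 10 minutes). Exchange the buffer if a processed blank harms the cells, and retitrate by foci.

Support for this comes from sera and one strain, so check your stock with positive and negative sera, with and without treatment, and confirm that its density rises in iodixanol. Then test fourfold dilutions of both vials against one fixed infectious dose and calculate the ratio, which describes potency against exposed capsid.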